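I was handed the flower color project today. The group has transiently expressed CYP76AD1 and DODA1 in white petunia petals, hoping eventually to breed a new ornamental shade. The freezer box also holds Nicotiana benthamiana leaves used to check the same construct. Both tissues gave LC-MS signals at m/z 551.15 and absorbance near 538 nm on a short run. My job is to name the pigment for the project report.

That mass includes a glucose, yet I see no glucosyltransferase on the construct. Each host must have chosen where to put it. For the benthamiana leaves, my leading candidate is therefore gomphrenin I, since that plant probably modifies betanidin at position 6. Betanin would require position 5. I have only slender evidence for this, with no identified enzyme, and no grounds to assume petunia behaves alike.

Would better spectra help? Accurate mass, the 538 nm band and fragmentation to 389 would leave both isomers and isobetanin in play. What I really need is retention times for both standards. I will order betanin, get gomphrenin I from Gomphrena globosa flowers, and run beetroot extract to find isobetanin.

I also need untreated tissue from each species, and tissue given a cyclo-DOPA 5-O-glucosyltransferase as a third gene. In the leaves, that should produce betanin with next to no gomphrenin I. I will sample several flowers and leaves over several days so that one unusual mixture cannot mislead me.

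Everything gets ground frozen and extracted on ice. For 50 mg, I need 500 microliters of 50% methanol containing 0.5% formic acid and 1 mM ascorbic acid.

I will replace the short run with 20 minutes on C18, going from 2 to 22% acetonitrile in 0.1% aqueous formic acid, and check that it separates my standards. I will pull out 551.1 and 389.1, counting any 389 that tracks 551 as a probable fragment. For vulgaxanthin I, which could affect the shade, I will watch 340.1 and 470 nm.

Last come the spikes, one standard per aliquot for each species. I will write down a name only when retention agrees and the spiked peak grows without splitting. If nothing matches the petal peak, it stays unassigned. If the group wants betanin specifically, I will recommend keeping the third gene.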